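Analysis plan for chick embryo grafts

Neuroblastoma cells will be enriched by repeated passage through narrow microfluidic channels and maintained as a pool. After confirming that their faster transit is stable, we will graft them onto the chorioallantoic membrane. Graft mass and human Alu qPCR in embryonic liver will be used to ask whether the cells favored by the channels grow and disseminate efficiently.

Genotype the inoculum, each graft and each positive liver for a marker, chosen beforehand, that distinguishes enriched cells from those genetically resembling the parent, and compare their shares. Mass and Alu signal count both populations alike. In mice, residual parental-like cells can generate nearly all the tumors of a stably selected line, and the same could plausibly occur in eggs. We will ascribe growth and dissemination only to populations detected at each site. Samples with too little human DNA to genotype will be reported as spread by the line, with the responsible population unidentified.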